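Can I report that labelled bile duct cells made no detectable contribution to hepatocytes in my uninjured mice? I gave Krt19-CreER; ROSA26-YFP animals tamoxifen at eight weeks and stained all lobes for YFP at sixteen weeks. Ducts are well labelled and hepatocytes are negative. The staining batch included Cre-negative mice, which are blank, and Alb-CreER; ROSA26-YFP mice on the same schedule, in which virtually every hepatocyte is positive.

Yes. Negatives mislead when a reporter cannot recombine at the relevant stage or stay expressed in the scored cells. CAG-CAT-EGFP, for instance, can miss olfactory neurons while marking their neighbours with P0-Cre or Wnt1-Cre, whereas P0-Cre with ROSA26-lacZ marks some. That calls for another reporter, though experience varies between labs and each system needs checking.

Your Alb-CreER mice supply that check: this reporter recombines at eight weeks and is visible in hepatocytes at sixteen. Your ducts recombined too. Report your conclusion, with hepatocyte counts and duct labelling efficiency for each animal.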